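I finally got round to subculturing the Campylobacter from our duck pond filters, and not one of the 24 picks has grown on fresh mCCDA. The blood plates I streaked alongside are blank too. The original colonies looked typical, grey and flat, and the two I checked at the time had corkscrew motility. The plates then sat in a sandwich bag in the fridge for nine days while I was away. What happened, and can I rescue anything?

They most likely died from nine days of oxygen exposure. Rescue is a long shot, but try today.

1. Run a known Campylobacter alongside everything. If it fails too, suspect your gas sachet or jar seal, fix that and repick.

2. Sweep each original plate, including any membrane, into Bolton broth with 5% lysed horse blood. Incubate microaerobically at 37 °C for four hours without antibiotics, then add the supplement and continue at 41.5 °C.

3. Plate onto mCCDA and blood agar at 24 and 48 hours, allowing up to four days microaerobically.

Save a little original growth first, since PCR can identify dead cells. If nothing grows, resample, subculture promptly and freeze at −80 °C in broth with 20% glycerol.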